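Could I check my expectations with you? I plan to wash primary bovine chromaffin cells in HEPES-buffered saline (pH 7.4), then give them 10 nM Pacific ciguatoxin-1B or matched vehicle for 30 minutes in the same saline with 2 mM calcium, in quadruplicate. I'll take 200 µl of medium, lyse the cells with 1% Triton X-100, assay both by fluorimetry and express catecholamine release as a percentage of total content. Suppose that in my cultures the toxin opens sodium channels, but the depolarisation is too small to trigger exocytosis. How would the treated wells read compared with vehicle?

For sodium channel opening to release granule contents, it has to depolarise the cells enough to admit calcium through voltage-gated channels. Your 2 mM calcium makes that possible, but under your assumption the trigger is never reached. What remains is whether anything else could move catecholamine into the medium or alter its measurement.

Sodium entry could favour reverse transport of cytosolic catecholamine without exocytosis. However, nearly all the cell's store is inside granules, so this route should add little over 30 minutes. Ciguatoxin at 10 nM isn't a membrane detergent, and any leakage caused by washing or solvent should be shared by the vehicle wells. Catecholamines can also oxidise in saline at pH 7.4, but loss over this interval should be modest and similar in both groups.

Triton deserves a thought because its aromatic ring fluoresces in the ultraviolet, overlapping native catecholamine fluorescence near 280 nm excitation and 315 nm emission. A direct reading there would inflate the lysate value and lower the release percentages. The usual trihydroxyindole assay reads at much longer wavelengths and largely avoids this, with Triton-matched blanks and standards covering the remainder. Both groups receive the same detergent, so it wouldn't create a difference between them.

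I would expect the treated wells to read essentially the same as vehicle, with low basal release, roughly a few percent of total, and unchanged total content. Scale the 200 µl aliquot to the full medium volume when calculating that percentage. This result would mean that the toxin alone evoked no detectable secretion, which is fully compatible with its having opened sodium channels. A high-potassium or nicotine well would confirm that the cells could secrete.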